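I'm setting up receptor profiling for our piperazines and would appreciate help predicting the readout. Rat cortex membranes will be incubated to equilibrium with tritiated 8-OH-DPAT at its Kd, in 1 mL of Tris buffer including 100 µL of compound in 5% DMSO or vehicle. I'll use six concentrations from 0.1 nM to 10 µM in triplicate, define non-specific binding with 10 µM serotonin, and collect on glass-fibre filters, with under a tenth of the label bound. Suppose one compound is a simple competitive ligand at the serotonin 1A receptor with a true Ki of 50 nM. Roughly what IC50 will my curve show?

Your curve should show an IC50 of about 100 nM, expressed as the final concentration in the tube.

For a simple competitor at equilibrium, the Cheng–Prusoff relationship gives IC50 = Ki × (1 + [L]/Kd). With the radioligand at its Kd, the factor in brackets is two, so a Ki of 50 nM gives an IC50 of 100 nM.

That calculation assumes that the free radioligand concentration is close to what you added. Heavy depletion would shift the curve, but with under a tenth of the label bound, the error is roughly 10% at most, comparable to ordinary assay scatter. The DMSO is diluted tenfold to 0.5%, which membrane binding assays generally tolerate, and it is matched in the vehicle tubes. Serotonin at 10 µM is ample to occupy the receptors and define non-specific binding.

With tenfold steps, expect specific binding of approximately 100% of control at 0.1 nM, 99% at 1 nM, 91% at 10 nM, 50% at 100 nM, 9% at 1 µM and 1% at 10 µM. Your range therefore covers both plateaus and places one point at the midpoint. A one-site fit should describe the data well, with a Hill slope of magnitude near one, and halving the fitted IC50 will return a Ki close to 50 nM.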